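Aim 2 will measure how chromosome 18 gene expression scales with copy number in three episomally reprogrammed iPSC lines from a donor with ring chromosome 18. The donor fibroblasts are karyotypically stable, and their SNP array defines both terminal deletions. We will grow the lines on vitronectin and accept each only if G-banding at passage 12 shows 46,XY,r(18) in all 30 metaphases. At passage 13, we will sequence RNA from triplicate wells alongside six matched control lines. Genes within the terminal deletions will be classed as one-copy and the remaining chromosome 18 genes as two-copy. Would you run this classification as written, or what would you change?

Assigning copy number from a donor's array works for ordinary constitutional deletions because a linear chromosome passes essentially unchanged into each clone. We need the same of this ring: it has to stay present, and it has to keep its contents through reprogramming and thirteen passages.

Presence is well covered. Pluripotent cells can lose a ring and duplicate the normal homologue, restoring two copies of the deleted genes, but those cells would read as 46,XY and fail our criterion. Thirty concordant metaphases exclude mosaicism above about 10% with 95% confidence, and one more passage leaves little time for a takeover. Neither vitronectin nor episomal reprogramming gives us a particular reason to doubt that check.

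Contents are less secure. A sister chromatid exchange within a ring can produce a dicentric that breaks and recloses with segments gained or lost. Stability in fibroblasts is only partly reassuring, because each line descends from one cell and then divides rapidly, so a rare or early variant could occupy the whole culture. G-banding resolves perhaps 5 to 10 Mb, often less well on a ring, and an altered ring could still be called r(18) in every spread.

That would directly affect our measurement. A newly deleted gene labelled two-copy would look like repression by the ring, while a duplicated one would look like upregulation. Triplicate wells would share the error, the controls could not identify its cause, and inferring copy number from the RNA would be circular.

We should change one thing: run a SNP array on each ring line using DNA from the passage 13 harvest, and classify genes by that line's measured copy number. Keep the karyotype criterion and the remaining design. The rings may well be unchanged, but hidden rearrangement is a credible risk to the very variable we are studying.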